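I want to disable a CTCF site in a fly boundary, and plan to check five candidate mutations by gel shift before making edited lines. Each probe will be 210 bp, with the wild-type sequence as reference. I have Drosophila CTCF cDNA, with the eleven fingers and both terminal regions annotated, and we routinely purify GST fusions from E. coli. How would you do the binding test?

Since the result you want is a loss of binding, be careful about any shortcut that uses less than the native protein. Regions outside an obvious binding element can add to its grip or hold it in position, and without them marginal interactions may vanish. There is a comparable trap with protein fragments that bind through two motifs. Unfolding them during purification can largely disable the weaker contact, possibly by disrupting local structure, while the stronger one makes the preparation look healthy.

Your shortcut would be to express only the fingers. They might shift the wild-type probe convincingly, yet miss a mutant site that CTCF can still bind, and you would raise flies with a site that was never disabled. The fingers do miss some genuine sites, although whether this reflects absent contacts or poorer folding is unresolved. A negative with them won't validate your mutation.

Clone the whole coding sequence as a GST fusion, which bacteria make in active form. Check that it is intact, at a calculated mass of about 120 kDa, and lower the induction temperature if it breaks down. Start with 0.2 µg per reaction on a cold 3.5% native gel, with GST-only and unrelated-probe controls. Then titrate, and choose a mutation that stays unshifted across a range of full-length protein that clearly shifts the wild type.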